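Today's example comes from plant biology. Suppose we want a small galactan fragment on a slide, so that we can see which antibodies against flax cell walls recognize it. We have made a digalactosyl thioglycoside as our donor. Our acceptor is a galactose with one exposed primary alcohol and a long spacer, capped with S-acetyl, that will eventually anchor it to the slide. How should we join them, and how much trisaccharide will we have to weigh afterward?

Most of you would dissolve both sugars, add promoter, and predict a good yield. You might get next to nothing. We choose the promoter because it attacks sulfur, and there are two sulfurs in that flask. The second belongs to the spacer's thioester, which probably reacts as well. Distance from the alcohol does not protect it, and both NIS/TfOH and p-toluenesulfenyl chloride with silver triflate can fail this way.

What matters most is the order. Let the donor consume the promoter while the acceptor is still in its vial. We call this preactivation, and it can bring the yield back to around 70%.

Begin with the donor alone, at 0.1 molar in dry dichloromethane. Give it thirty minutes with activated 4 Å sieves and cool it to −78 °C. Add three equivalents of silver triflate in 1:1 ether/dichloromethane straight into the liquid. Five minutes later, add exactly one equivalent of the sulfenyl chloride from a microsyringe. Why exactly one? Whatever is left over will be waiting for your thioester.

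The color should fade in seconds, and TLC should show the donor gone in about ten minutes. If not, examine your reagents before continuing. Only then do you trickle 0.9 equivalent of acceptor, in dichloromethane, down the cold glass. Warm to −20 °C over an hour. Once the acceptor has disappeared, quench with diisopropylethylamine and filter through Celite.

Of course, a destroyed acceptor disappears too. So get a mass spectrum, and find the S-acetyl signals near 2.3 ppm in the proton spectrum and 195 in the carbon.

The evidence here is slim, and the mechanism is unproven. Plan on 50% until a small run gives you your own number. If your activated donor decomposes before the acceptor arrives, switch to an imidate or put the sulfur on afterward.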